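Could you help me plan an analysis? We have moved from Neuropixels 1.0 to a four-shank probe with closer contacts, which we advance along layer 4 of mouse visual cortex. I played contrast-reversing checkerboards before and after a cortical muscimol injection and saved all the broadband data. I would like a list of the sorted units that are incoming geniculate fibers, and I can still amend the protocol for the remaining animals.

Dense contacts pick up thalamic arbors along with local cell bodies, and muscimol can depress both. The axons may lose about four fifths of their firing, so searching for unaffected units would discard real inputs. What distinguishes them is continued spiking where cortical cells have almost stopped.

Restore clusters rejected only for being small, multipeaked or labeled multiunit. Average up to 50,000 raw spike-band snippets per unit across channels, correct your probe's sampling offsets, and clip the display near 5 µV. Seek a brief spike followed by a second peak lasting over 1 ms. It should cover more than 10 Neuropixels 1.0 channels, so look for roughly 100 µm or more along your shank.

Next, divide each stable unit's rate after muscimol by its baseline, comparing neighbors on the same well-silenced shank. Rough guides are 0.2 for axons and 0.02 for cortex. Waveform plus residual firing makes a putative axon, while disagreement leaves it unclassified.

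Results vary between laboratories, so check in your remaining animals that thalamic tetrodotoxin (100 nL, 100 µM) abolishes the leftover spikes.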